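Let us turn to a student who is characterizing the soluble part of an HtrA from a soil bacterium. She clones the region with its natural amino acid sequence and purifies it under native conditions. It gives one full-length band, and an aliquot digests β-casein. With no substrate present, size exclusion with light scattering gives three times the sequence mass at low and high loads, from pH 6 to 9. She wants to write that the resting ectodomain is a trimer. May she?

Ordinarily we divide the measured mass by the mass of one chain and report the answer, and the weakness is that this describes only the construct in the tube. That matters when someone has replaced the catalytic serine with alanine to stop self-digestion. Such a mutant can form a larger assembly than its parent. We know this from just one enzyme, but washing out ligands cannot rule it out, so in that case you would go back and measure the wild type.

Now, what did our student clone? She used the natural sequence, serine included. Her protein is intact and it cuts casein. There is no substitution to blame, and she has no need to make another construct.

So she does the ordinary division and gets three. Light scattering does not mistake an extended monomer for a trimer, and the answer holds across her concentrations and buffers. Plenty of HtrAs are real trimers. She should report that this soluble ectodomain rests as a trimer under the conditions she tested.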